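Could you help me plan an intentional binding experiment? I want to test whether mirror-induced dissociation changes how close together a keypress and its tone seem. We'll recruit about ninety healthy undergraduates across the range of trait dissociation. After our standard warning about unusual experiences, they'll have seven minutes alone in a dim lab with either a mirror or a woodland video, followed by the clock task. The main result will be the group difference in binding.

Replace the woodland video with a factual article, matching room, lighting and time. Video viewed this way raises depersonalization/derealization (DPDR) in average and high dissociators and absorption at all trait levels, so your control would be dissociating too. Whether that also blurs binding differences is still an open question. Reading produces no detectable DPDR rise.

Score DPDR and absorption separately before and after both conditions, since average and high dissociators get more absorbed even when reading. Confirm that the mirror raises DPDR more than the article, including in high dissociators, and then compare binding.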